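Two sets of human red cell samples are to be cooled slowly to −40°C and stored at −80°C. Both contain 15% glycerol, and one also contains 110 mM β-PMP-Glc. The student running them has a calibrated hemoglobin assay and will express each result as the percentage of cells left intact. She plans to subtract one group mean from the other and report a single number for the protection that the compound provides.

Hold both sets at room temperature for 10 minutes before cooling. To see why, write control integrity as G, which barely depends on incubation, and treated integrity as A(c, t, T), which depends on concentration, incubation time and temperature. The difference, D = A(c, t, T) − G, retains all three dependencies, so subtraction cannot cancel handling. D is roughly +10 to +20 points after brief warm exposure, but −10 to −20 after cold or none. Halving c can also make D negative, ruling out proportional scaling. These estimates have limited support, so measure D at neighboring doses, times and temperatures.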